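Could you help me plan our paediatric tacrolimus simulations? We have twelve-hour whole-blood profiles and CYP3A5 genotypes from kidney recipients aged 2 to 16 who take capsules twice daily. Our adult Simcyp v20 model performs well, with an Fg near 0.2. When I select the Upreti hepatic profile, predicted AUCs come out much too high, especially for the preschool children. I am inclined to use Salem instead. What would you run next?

Open the intestinal CYP3A4 settings before rejecting Upreti. Its default has no gut ontogeny, whereas Salem's has a maturing curve. At your Fg, exposure varies almost inversely with gut activity, so too little could roughly double predicted AUC.

Run each liver profile with three gut settings entered by hand: maturing, flat and a copy of Upreti's hepatic parameters. Hold CYP3A5 ontogeny fixed. Prefer low fold error without an age trend. Upreti in both organs may remove much of your excess, but support is thin and other results are mixed. Check your troughs particularly, since it can underpredict them.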